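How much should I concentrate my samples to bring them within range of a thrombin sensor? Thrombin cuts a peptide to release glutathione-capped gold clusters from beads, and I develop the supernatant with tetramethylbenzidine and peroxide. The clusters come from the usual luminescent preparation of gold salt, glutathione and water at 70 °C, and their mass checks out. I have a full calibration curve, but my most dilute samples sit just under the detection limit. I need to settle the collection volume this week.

Hold off on choosing a volume, because your detection limit probably reflects a weak catalyst. That preparation runs near pH 2. Raising it to about pH 10 with NaOH (seven equivalents per gold) before heating gives clusters of similar mass that are roughly 30 times as active.

Remake them that way, attach the peptide, and develop at about pH 3. Expect a smaller gain in the complete sensor, perhaps severalfold. Evidence here is sparse, so calibrate old and new sensors together and set the volume from the new limit. You may not need to concentrate at all.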